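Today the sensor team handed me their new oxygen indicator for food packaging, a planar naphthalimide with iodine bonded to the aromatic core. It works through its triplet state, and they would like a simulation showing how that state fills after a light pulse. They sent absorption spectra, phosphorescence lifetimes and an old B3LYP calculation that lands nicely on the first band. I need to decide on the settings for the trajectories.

Reusing their input is tempting, but that band only vouches for a bright ππ* state, and spin–orbit coupling among ππ* states is feeble. Iodine contributes mainly through excitations from its in-plane lone pair into π*. Those sit high, couple perhaps a hundred times more strongly, and move charge onto the ring. B3LYP can set such states over 1 eV too low, and mixing grows with the inverse square of the gap.

So my first job is an ADC(2) reference with ten or so roots per spin, extended until the iodine nπ* and C–I σ* excitations show up. Next I will identify the same states by their orbitals in B3LYP, BHLYP and M06-2X, keeping the basis and pseudopotential identical, and tabulate energies and couplings. I will only use a functional that keeps those states near the reference, even with S1 too blue, and I will propagate enough states to include the strong partners.

This reasoning has a narrow basis in iodinated BODIPYs. My dye also has carbonyl lone pairs, so I will let its own coupling table decide which states matter.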